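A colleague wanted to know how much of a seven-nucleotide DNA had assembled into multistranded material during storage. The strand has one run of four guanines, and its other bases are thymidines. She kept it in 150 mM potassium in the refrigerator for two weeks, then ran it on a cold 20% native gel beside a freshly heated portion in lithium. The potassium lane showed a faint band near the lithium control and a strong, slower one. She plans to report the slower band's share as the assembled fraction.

Most people would begin by calling the upper band an assembly and measuring its intensity, and here that is correct.

The reading becomes unsafe when a strand can fold into a quadruplex by itself. With four runs of two guanines, for example, certain loop arrangements make a monomer travel slightly behind the unfolded strand, where multimers also run. Her DNA has only one guanine run. It cannot build a tetrad stack alone and has no connecting loops to arrange, so any quadruplex it forms contains several strands. She can finish the analysis in the ordinary way.

1. Identify the free strand from the lithium lane. A small offset is acceptable, since unfolded DNA runs slightly faster from lithium than from potassium.

2. Confirm that the gel and running buffer contained potassium and stayed cold. Look between the bands for a smear, which could indicate material coming apart during the run.

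3. Take an unsaturated image. Stains can respond very differently to quadruplexes and short free strands, so calibrate the response with known loadings or use a trace of radiolabelled strand.

4. Subtract the local background and integrate both bands, applying any correction for staining.

5. Calculate the assembled fraction as the slow signal divided by the sum of the slow and fast signals. This is the fraction of strands in complexes, so it needs no division by the number of strands per complex.

6. Repeat with independently prepared samples, and report the spread along with strand concentration, potassium concentration, temperature and storage time. Assembly of such strands can be slow, so the value describes that incubation and need not be an equilibrium value.

Her question is how much DNA has associated, and the gel answers it without further structural work.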